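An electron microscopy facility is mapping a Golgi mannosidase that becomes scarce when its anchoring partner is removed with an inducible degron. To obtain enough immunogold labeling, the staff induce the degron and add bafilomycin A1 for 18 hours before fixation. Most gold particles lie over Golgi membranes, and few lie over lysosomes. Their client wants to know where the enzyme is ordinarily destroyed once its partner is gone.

1. The cells spent 18 hours in bafilomycin. Why does that matter?

Such exposure apparently blocks Golgi exit, so gold there cannot exclude lysosomal destruction.

2. What should replace this experiment?

Omit bafilomycin, isolate lysosomes from induced and uninduced cells, and blot for the mannosidase and its fragments, which immunolabeling can miss. Normalize to a lysosomal membrane marker.

3. Which additional comparison is essential?

Compare untreated cultures with cultures given E64d, leupeptin and pepstatin A for 24 hours, because digestion can erase evidence of arrival. Extra accumulation after induction supports delivery, while none is inconclusive.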